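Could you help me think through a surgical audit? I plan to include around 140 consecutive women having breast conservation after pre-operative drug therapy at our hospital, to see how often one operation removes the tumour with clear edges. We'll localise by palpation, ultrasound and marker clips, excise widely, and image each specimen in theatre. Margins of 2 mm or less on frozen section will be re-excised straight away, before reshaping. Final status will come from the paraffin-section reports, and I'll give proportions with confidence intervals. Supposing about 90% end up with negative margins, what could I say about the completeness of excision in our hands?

Margin assessment works by inking the specimen and measuring how close tumour comes to that surface in sampled sections. Specimen imaging confirms that you have retrieved the clip and target, frozen section lets you correct a close edge immediately, and paraffin sections give the definitive result. Because your immediate re-excisions happen under the same anaesthetic, the final margin after those shaves is the right measure of what one operation achieves.

The point worth weighing after drug therapy is that some women will have no tumour left, and their margins will be negative however the excision was done. This could flatter the overall rate, but the arithmetic suggests only a modest effect. If, for illustration, a quarter of your 140 had no residual disease, all 14 positive margins would fall among the other 105, whose clear-margin rate would still be about 87%. Even with 40% having no residual disease, it would be about 83%. Reporting that subgroup alongside the overall figure is enough, and the reading stays the same.

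So you could say that, in your hands, this approach achieves histologically complete excision at a single operation in about nine out of ten women selected for conservation after pre-operative therapy. With 126 of 140, the 95% confidence interval is roughly 84% to 94%. That is a good result, and consecutive inclusion makes it a fair description of your practice. The remaining one in ten or so would need to be considered for further surgery.

In the write-up, state your paraffin definition of a negative margin, such as no tumour on ink, since this may differ from your 2 mm trigger in theatre. Give the number who needed immediate re-excision and the number who returned for a second operation, so that other units can compare their results directly with yours.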